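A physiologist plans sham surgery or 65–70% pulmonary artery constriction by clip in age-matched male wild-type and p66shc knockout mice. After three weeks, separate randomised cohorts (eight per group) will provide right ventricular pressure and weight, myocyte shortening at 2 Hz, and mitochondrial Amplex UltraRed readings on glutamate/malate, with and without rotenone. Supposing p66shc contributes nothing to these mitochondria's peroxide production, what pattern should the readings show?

I'll start with where the peroxide comes from. Glutamate and malate supply NADH to complex I, and only a small fraction of the electrons leak to oxygen. Rotenone blocks their exit to ubiquinone, leaving the flavin more reduced and increasing the leak. Roughly, I'd expect tens of picomoles of peroxide per minute per milligram without rotenone, and up to a few hundred with it. None of that requires p66shc.

Could the assay saturate and make the genotypes look alike? At an assumed 0.1 mg/mL protein, even 500 pmol/min/mg uses only 0.05 µmol/L of probe per minute, against a typical supply of 10–50 µmol/L. Millimolar substrates and roughly 200 µmol/L oxygen should also outlast a short reading, so I see no likely ceiling.

My other concern is that the mitochondria come from different mice from those used to establish pressure overload. Weak or uneven banding could blur a surgical effect or imitate a genotype effect. However, a 65–70% constriction for three weeks is a substantial load, and ventricular hypertrophy develops within roughly one to two weeks. To create a false genotype difference, the same clip would have to load one genotype systematically more than the other. With age-matched males and randomised cohorts, I'd expect mainly scatter, and the pressure and weight measurements should expose any large systematic difference.

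If p66shc contributes nothing, I therefore expect wild-type and knockout readings, per milligram of mitochondrial protein, to overlap within both the sham and banded groups, with and without rotenone. Rotenone should raise the rate similarly in both genotypes, perhaps by roughly two- to severalfold. Banding may raise peroxide output or leave it unchanged, but any shift should be shared, with no extra rise confined to wild-type mice. A clear rotenone response would show that the assay can detect increased production, supporting that reading under these substrate conditions.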